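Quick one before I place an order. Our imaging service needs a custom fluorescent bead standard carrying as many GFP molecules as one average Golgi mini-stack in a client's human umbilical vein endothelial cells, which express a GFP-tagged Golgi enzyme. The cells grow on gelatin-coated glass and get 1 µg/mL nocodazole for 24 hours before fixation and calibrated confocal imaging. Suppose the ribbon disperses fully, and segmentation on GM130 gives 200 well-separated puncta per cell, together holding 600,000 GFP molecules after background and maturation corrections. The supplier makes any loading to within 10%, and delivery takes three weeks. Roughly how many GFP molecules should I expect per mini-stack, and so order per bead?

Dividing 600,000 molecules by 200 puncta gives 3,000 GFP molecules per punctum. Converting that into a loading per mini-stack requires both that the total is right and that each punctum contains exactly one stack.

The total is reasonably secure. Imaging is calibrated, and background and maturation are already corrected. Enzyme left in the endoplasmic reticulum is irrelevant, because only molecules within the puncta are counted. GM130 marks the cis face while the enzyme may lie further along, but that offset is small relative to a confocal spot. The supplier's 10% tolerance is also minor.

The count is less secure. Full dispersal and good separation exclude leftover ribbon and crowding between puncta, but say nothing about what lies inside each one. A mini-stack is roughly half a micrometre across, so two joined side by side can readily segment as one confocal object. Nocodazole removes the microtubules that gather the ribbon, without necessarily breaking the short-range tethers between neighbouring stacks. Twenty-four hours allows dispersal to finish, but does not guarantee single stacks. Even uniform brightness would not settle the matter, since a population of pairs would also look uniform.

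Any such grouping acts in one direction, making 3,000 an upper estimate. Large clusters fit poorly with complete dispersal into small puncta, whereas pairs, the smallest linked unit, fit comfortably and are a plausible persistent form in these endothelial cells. None of this establishes how common pairs are. Could many stacks still stand alone? Nothing stated prevents it, and each single wrongly counted as a pair would pull the estimate too low. The argument therefore only brackets the answer, between 1,500 and 3,000, a range far wider than the supplier's tolerance.

Where it falls within that range could only be learned by looking. Experimental measurement suggests that about one punctum in two is a pair, although the evidence is slender and findings vary among labs. On that basis there are 1.5 stacks per punctum and 300 per cell, so 600,000 molecules come to 2,000 each. A true mixture should show itself as two classes of punctum, one about twice as long and twice as bright as the other.

Expect about 2,000 GFP molecules per mini-stack and order on that basis, because the per-punctum mean risks overstating the loading by half. First sort the puncta from a few of the client's cells into single and double lengths, and revise the figure if the split is far from even.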